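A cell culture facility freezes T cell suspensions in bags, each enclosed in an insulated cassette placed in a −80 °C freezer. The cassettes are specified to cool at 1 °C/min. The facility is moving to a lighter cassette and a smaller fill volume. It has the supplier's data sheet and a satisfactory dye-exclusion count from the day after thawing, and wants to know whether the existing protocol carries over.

Let C be the heat capacity of the loaded cassette and R its thermal resistance to the freezer. At temperature T, in °C, heat escapes at (T + 80)/R. Ignoring heat released by ice formation,

dT/dt = −(T + 80)/(RC).

Integrating from −10 to −40 °C gives

t = RC ln(70/40) ≈ 0.56RC.

The rate therefore depends on both cassette and contents, and halving RC doubles it. Since R is unknown and ice formation adds heat, t must be measured.

Probe a dummy bag at the working fill, reproducing the load, starting temperature and freezer position. Log every minute until stable, about four times. The mean rate is 30 °C divided by t, so t should be near 30 minutes. If it is much shorter, increase insulation or thermal mass and repeat. Let the slowest run set the hold before nitrogen transfer.

Dye exclusion cannot replace this measurement, because injured cells may take days to lose membrane integrity. The equation does not predict how sensitive these cells are, so compare death, expansion and stimulated cytokine secretion with unfrozen cells at 24 and 96 hours.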